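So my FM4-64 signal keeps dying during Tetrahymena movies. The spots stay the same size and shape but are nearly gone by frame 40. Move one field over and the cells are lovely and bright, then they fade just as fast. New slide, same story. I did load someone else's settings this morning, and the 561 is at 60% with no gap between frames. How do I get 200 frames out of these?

Turn the 561 down to about 5% and adjust from there. This is photobleaching, since only the illuminated field fades and the spots keep their shape. You need at least five times less light per frame to reach 200, and nearer ten to twenty times less to finish with useful signal.

Reload your own settings if you have them, often possible from an old image file. Otherwise, work through these:

- Use the lowest power that lets you follow the spots, and stretch the display contrast before deciding they're too dim.
- Keep exposures short, around 20 to 50 ms on a camera. On a point scanner, scan fast with averaging off.
- Recover signal with 2 by 2 binning or a pinhole of 1.5 to 2 Airy units, if you can spare the resolution.
- Check the emission window. FM4-64 emits well into the far red, so a typical RFP filter wastes much of it. Collect roughly 600 to 750 nm.
- Add an interval if the biology allows, with the laser off between frames. One or two seconds suits slow trafficking, though fast vesicles need several frames per second. Gaps lengthen the movie, but it's the dose per frame that mainly sets how many frames you get.
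- Remove any inherited z-slices or channels you don't need, and find cells in transmitted light.

Test with 200 frames on a spare cell, aiming to keep about 70 to 80% of the starting intensity after background subtraction. If it fades more, halve the power again. If the spots become too noisy first, use a more sensitive detector or a spinning disk, or cover the same period with fewer frames.

Check that the cilia and contractile vacuole are still working at the end, and treat this morning's movies cautiously, because that much light can also disturb trafficking.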